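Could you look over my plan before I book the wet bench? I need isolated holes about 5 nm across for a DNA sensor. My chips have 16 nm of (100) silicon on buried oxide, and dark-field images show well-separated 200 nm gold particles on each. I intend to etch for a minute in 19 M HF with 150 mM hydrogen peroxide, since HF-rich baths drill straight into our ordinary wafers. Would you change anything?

Yes, cut the peroxide to about 20 mM and keep the HF concentrated. At 150 mM, expect the gold to travel sideways, carving slits under 10 nm wide and up to micrometers long. The oxide probably stops its descent while plentiful oxidant keeps it etching, so an HF-rich bath alone is insufficient.

Freshly mix water, 49% HF and 30% H2O2 at 160:320:1 by volume. Protect exposed backside oxide and apply 10–20 µL for about 60 seconds. Use full HF precautions, because even a small skin exposure can kill.

Keep your particles. When their diameter exceeds 1.1 times the film thickness, they detach in this bath and leave pores of 4–5 nm.

On a test chip, search SEM fields several micrometers wide for slits. If you find any, halve the peroxide at the same HF level and repeat. Circular oxide undercuts, seen by differential interference contrast, indicate round through-pores, and TEM gives their diameters. Do run this check, since the evidence for the peroxide setting is qualitative and covers only one HF concentration.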